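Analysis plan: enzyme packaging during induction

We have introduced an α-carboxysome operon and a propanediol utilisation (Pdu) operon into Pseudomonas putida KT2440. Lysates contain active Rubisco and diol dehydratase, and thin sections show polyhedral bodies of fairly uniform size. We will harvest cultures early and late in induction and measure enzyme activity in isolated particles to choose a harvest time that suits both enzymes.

Each harvest will be divided before lysis, and each half will undergo one standard purification, unchanged. These compartments need not co-purify despite similar diameters, so one preparation could miss a whole population at both times. Because the cause is unknown, we will not blend protocols.

The carboxysome half will be sonicated in Tris-EDTA-magnesium-bicarbonate buffer with 10% CelLytic B, clarified at 12,000 × g, pelleted at 47,000 × g and separated on 10–50% sucrose. The Pdu half will be lysed with B-PER II and lysozyme in high-KCl buffer containing propanediol, clarified at 12,000 × g and pelleted at 20,000 × g.

The primary outcome will be four values per harvest, representing both activities in both preparations. We will also blot for both shell families and check integrity by electron microscopy. No enzyme will be scored as unencapsulated before we have traced it through the lysate and discarded fractions.

Evidence for this selectivity comes only from Salmonella, so single-operon P. putida strains will undergo both procedures to establish selectivity and carry-over.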